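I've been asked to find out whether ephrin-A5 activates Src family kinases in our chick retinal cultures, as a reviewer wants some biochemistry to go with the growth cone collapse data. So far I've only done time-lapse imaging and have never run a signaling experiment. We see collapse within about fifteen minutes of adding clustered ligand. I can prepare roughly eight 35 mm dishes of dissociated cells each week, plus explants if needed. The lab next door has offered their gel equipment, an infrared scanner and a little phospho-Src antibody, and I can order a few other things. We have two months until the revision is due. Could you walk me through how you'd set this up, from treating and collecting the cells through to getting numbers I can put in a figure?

I'd blot for activation-loop phospho-Src (Tyr416), which reports the whole family. Check that the borrowed antibody recognizes this site, and order total Src antibody from another host species, plus infrared secondaries.

Use temporal retina, which responds best, at about two million cells per dish. Withdraw serum for two hours, then give your collapse dose of clustered ephrin-A5 or clustered Fc for 2, 5 and 15 minutes. Leave dish seven untreated, and give dish eight pervanadate as a positive control.

Rinse with cold PBS and scrape into 80 µL of hot SDS sample buffer containing 1 mM orthovanadate. Boil, run 20 µL on a 10% gel, transfer, block in BSA/TBS and probe with both antibodies overnight, starting at 1:1,000.

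Plot phospho/total ratios relative to matched Fc controls from four independent cultures. If the blots are flat, stain explants for phospho-Src, since lysates can dilute a growth cone or plasma membrane response. Surface biotinylation might also reveal it, though that's uncertain for ephrin-A5. Pilot it by labeling treated cells with sulfo-NHS-biotin at 4°C, quenching, and lysing in 1% Triton with phosphatase inhibitors (SDS strips the kinases from surface proteins). Capture on streptavidin and compare pull-down/input phospho-Src ratios against Fc controls.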